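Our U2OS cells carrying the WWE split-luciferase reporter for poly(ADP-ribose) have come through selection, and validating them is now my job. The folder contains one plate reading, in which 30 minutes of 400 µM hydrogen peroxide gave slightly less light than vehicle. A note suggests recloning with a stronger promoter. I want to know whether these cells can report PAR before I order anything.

That plate cannot tell me, because 400 µM is roughly tenfold too much for this sensor. Its output climbs between about 12.5 and 50 µM and is suppressed beyond that, even while PAR persists. Oxidative interference with luciferase is suspected but unproven. I should lower the dose before touching the promoter or timing.

With room for just one dose, I would pick 50 µM, or 25 µM for extra margin. Since our medium and density could shift the peak, I will run doublings from about 3 to 200 µM plus vehicle, with eight wells each of 15,000 cells plated the previous day. After half an hour, the wells get fresh medium containing 150 µg/mL D-luciferin, and I read four minutes later.

The matched R163A line, whose N-terminal fragment cannot bind PAR, gets identical treatment. Each line's fold change is its treated mean over its vehicle mean. If only the sensor climbs, I am seeing PAR. If both sink, the readout is being disturbed. Finally, a PARP inhibitor should shrink the response and a PARG inhibitor should enlarge it.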